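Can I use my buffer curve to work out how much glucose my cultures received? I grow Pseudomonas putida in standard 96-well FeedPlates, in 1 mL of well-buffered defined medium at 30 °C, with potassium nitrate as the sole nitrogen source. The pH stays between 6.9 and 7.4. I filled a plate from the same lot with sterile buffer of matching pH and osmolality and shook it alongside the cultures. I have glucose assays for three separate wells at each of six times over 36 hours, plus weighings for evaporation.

Yes, your buffer curve is a suitable calibration.

A matched buffer misleads when standard silicone plates are used with a medium containing ammonium. From about 20 mM upward, ammonium roughly halves measurable glucose delivery, so an ammonium-free buffer predicts about twice the real feed. Your only nitrogen source is potassium nitrate, which does not cause this reduction. You have also matched osmolality and temperature, and your pH stays within 6.5 to 8, where release is nearly constant. Go ahead with the data you have.

1. Use your weighings to find the liquid volume remaining at each sampling time. Otherwise, concentration by evaporation will look like extra release.

2. Multiply each glucose concentration by that volume. A concentration in g/L times a volume in mL gives mg per well.

3. Plot mass against time, showing all three wells. Differences of around 10% between wells are normal. If the last points bend toward a plateau, leave them out of the straight-line fit.

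4. Fit m = v × t + m0, where m is glucose mass, v is the release rate and t is time since filling. Let the intercept m0 vary freely, because it represents the initial burst, which your cells also receive.

5. Insert your harvest time to get the total supplied per well, and add any glucose you put in the starting medium. Use the equation only within the linear period you measured.

6. Confirm that the cultures were glucose limited. After the initial batch phase, residual glucose should be close to zero, and oxygen transfer, if you record it, should settle on a low plateau.

Report v as the feed rate and m0 as the burst, together with the plate type and incubation conditions. Neither number needs a further correction.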